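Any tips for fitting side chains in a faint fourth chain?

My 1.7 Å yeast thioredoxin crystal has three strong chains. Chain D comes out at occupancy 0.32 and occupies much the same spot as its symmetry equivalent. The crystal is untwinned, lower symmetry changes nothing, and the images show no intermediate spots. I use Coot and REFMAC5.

Most people turn down the contour, but that just shows both superimposed molecules. Instead, build in a temporary tripled cell where D, its mate and a vacancy alternate, respecting your symmetry.

For tripling along a, reindex as (3h, k, l). Use one D and three identical translated sets of strong chains, all at full occupancy. Above all, flag the unmeasured reflections for free R as well, preserving existing assignments, so that REFMAC5 fills them in and D stands alone.

Deposit in the original cell, re-refined with D at 0.33. Check difference density there, because the technique is model-biased and barely tested.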